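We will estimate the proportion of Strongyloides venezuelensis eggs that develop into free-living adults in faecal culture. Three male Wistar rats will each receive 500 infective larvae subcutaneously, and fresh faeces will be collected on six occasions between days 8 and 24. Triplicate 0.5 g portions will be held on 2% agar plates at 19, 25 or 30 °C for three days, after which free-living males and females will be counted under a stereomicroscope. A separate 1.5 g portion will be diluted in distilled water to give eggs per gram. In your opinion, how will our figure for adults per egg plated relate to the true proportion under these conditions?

Our figure is adults counted over eggs plated, so let's start with the top line. Could we kill or overlook adults? The cultured portions go fresh onto moist agar at tolerable temperatures, and only the separate counting portion meets distilled water. Adults are roughly a millimetre long and much stouter than infective larvae. Some may hide in the faeces, but to make a common stage look rare we would have to miss nearly all of them on every plate, which is unlikely.

Could day three be the wrong moment? Free-living Strongyloides generally mature in about two to three days. We might lose a few slow developers at 19 °C or early deaths at 30 °C, but a substantial adult generation should not escape us at all three temperatures.

On the bottom line, eggs that hatch before counting would shrink the denominator and inflate our figure. Hatching takes hours, so prompt counting of fresh faeces, including any newly hatched larvae, keeps this small.

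We should therefore expect our figure to be close to the true proportion under these conditions, with perhaps a slight undercount. Because S. venezuelensis develops overwhelmingly by the direct route to infective larvae, that proportion will probably be very low, with occasional females and possibly no males. If the plates carry plenty of healthy larvae, we can read that scarcity as real biology.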